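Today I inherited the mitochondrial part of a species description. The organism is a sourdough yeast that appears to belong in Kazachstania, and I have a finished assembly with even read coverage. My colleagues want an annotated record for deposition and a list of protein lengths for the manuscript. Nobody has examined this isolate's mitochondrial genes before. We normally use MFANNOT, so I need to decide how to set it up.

My instinct is to pick table 3, but that would let MFANNOT initiate at AUA. With flanks this rich in A and T, I would get starts reaching into noncoding DNA, with no evidence that the yeast uses them. The frames would stay open, so my inflated lengths would look respectable.

I will therefore take coordinates from a `-g 4` run and treat translation as its own job. Which code does this isolate use? I'll ask Codetta and look at conserved alignment columns. If CUN is threonine, I'll translate the spliced exons with table 3, or with a custom version if AUA still looks like isoleucine. If CUN is leucine, table 4 will do. Rare codons may stay uncertain, and I should say so. The deposited record must reflect my translation choice.

Then I'll check for AUG starts and compare the N-termini and intron boundaries with curated relatives. Some Kazachstania have genuine +1 frameshifts, so an apparently broken gene needs manual attention before I call it defective.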